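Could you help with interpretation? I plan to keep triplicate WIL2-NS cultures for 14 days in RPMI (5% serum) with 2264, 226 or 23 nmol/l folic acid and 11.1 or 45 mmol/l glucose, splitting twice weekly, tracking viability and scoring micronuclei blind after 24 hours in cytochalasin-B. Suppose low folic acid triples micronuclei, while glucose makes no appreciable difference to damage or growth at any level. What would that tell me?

It would tell you that folate shortage drives chromosome damage in these cells, and that quadrupling glucose neither adds appreciable damage nor worsens the deficiency over 14 days.

Low folate limits thymidylate synthesis, promoting uracil incorporation, DNA breaks and hence micronuclei. Scoring binucleated cells restricts the count to those that have divided, so slower growth is largely accounted for.

The extra glucose does add about 34 mOsm/l, roughly 12% of the medium's osmolarity. Had damage risen or growth fallen, you would need a mannitol control to separate osmotic from metabolic effects. With neither changing, even at 23 nmol/l folic acid, there is no effect for that control to explain.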